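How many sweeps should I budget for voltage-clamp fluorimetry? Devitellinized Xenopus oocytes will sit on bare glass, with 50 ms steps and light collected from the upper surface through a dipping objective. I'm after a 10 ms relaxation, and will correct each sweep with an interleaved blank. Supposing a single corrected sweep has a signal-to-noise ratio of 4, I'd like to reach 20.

Bleaching drift often troubles long averages, but your blanks correct for it.

Averaging can't remove a systematic lag, so it matters that you have naked membrane against glass. The trapped surface charges through a thin, resistive layer of fluid, and its fluorescence responds too slowly. TIRF recordings from that surface need a hydrated polyethylenimine cushion to keep a conducting path open.

Your light, however, comes from the top, which faces open solution and follows the clamp normally. Keep the bare glass and use the ordinary square-root rule. A fivefold improvement takes 25 corrected sweeps per voltage, assuming independent noise. Fit each oocyte's average, and count oocytes as your replicates.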